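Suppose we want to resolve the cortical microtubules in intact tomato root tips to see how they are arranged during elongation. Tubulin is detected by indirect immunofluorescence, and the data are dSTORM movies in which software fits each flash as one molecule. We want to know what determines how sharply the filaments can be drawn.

A flash delivers N photons in a spot of standard deviation s, on pixels of size a, with background noise of b photons per pixel. Its position has variance

σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²).

Cell walls restrict TIRF, so illumination reaches dye outside the focal plane. For shot noise, b² equals mean background, which here is autofluorescence plus a contribution proportional to bound dye. Extra secondary therefore enlarges the second term, which can dominate, without raising N.

Next, if M dyes share a diffraction-limited area and each is on for a fraction f of the time, single-emitter fitting requires Mf to be well below one. Densely labeled bundles violate this.

Both arguments favor less dye, and explain why a conventional 1-10 µg/mL of secondary can defeat reconstruction. Filament continuity sets the lower bound.

Thus, fix the primary near 1 µg/mL, try secondary at 0.02, 0.04, 0.1 and 0.4 µg/mL, and take the smallest σ that preserves continuous filaments. The likely answer, 0.04-0.1 µg/mL, is empirical and has not held in every laboratory, so test it in tomato.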